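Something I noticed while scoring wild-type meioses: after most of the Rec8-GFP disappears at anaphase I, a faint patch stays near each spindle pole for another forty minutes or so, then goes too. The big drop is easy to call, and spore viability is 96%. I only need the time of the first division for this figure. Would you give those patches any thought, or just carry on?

Carry on. Those patches are almost certainly the normal pool of Rec8 around the centromeres. Separase removes arm cohesin at anaphase I, while shugoshin and PP2A protect this pool so that sister chromatids stay together until anaphase II. The centromeres cluster near the poles, so the position, the forty minutes or so and your 96% viability all fit.

For the figure:

1. Call anaphase I at the first frame of the big drop, using the same rule for every cell.

2. Describe it in the legend as loss of bulk Rec8-GFP, so nobody assumes you meant complete disappearance.

The patches need no extra controls, but keep the movies, since their disappearance gives you an estimate of anaphase II onset if you ever want it.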